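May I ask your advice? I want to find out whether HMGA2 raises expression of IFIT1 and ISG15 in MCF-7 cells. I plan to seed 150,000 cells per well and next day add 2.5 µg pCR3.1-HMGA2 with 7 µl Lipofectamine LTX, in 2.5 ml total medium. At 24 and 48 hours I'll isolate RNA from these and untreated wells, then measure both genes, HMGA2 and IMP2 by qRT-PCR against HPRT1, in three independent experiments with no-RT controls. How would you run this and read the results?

Let's start with what comparing transfected and untreated wells relies on. It works for genes that ignore the delivery, so that the encoded protein is the only difference that matters. IFIT1 and ISG15 lack that property. They are interferon-stimulated genes, and lipofection exposes the cytosol to bacterial plasmid DNA, which can trigger cGAS–STING signalling. Contaminating bacterial RNA or double-stranded plasmid transcripts can add to this.

How large could that be? MCF-7 senses DNA less strongly than many lines, but these transcripts start low and respond steeply, and we are adding 2.5 µg per well. As a rough estimate, a severalfold or greater rise is plausible, enough to mimic or swamp an HMGA2 effect. Repeats would reproduce it, and no-RT controls would miss it because the RNA is real.

We might also worry that transfection stress shifts growth-related genes such as PLAG1. We aren't measuring PLAG1, and any such shift matters here only as part of the same delivery background. Likewise, a rise in IMP2 would support HMGA2 being active without showing why the interferon genes rose.

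So as planned, we will probably see IFIT1 and ISG15 rise, and we couldn't attribute that to HMGA2. Let's add empty pCR3.1, or better a frameshifted HMGA2 version, with the same DNA mass, lipid and endotoxin-free preparation, plus lipid-only wells. We keep both time points, treat the RNA with DNase, and check that HMGA2 protein appears and HPRT1 stays steady. Control plasmid against untreated then measures the delivery response, while HMGA2 against control plasmid answers your question. If both plasmids raise the genes equally, we have no evidence of induction by HMGA2. If HMGA2 gives a consistent excess across independent plasmid preparations, that supports a real effect. If the background is large, we lower the DNA dose or use a stable inducible line.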